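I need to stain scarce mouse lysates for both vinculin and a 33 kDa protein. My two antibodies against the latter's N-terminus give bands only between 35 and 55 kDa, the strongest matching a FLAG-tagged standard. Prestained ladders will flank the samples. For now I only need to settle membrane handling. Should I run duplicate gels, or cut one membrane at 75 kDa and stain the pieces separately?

Most people would fear a crooked cut, but ladders on both sides give you a line to follow.

Your two antibodies do read the same region, and methods with a common blind spot can repeat each other's errors. Two antibody-based maps of protein binding on DNA, for instance, can miss the same occupied sites. In your case, both antibodies might favour an off-target, with a tag-slowed standard appearing to endorse it and the real protein lying fainter and lower.

That may well be happening, but it could only affect your choice if the cut separated the candidates. Every one runs at 55 kDa or below, and vinculin runs near 120 kDa. Whichever band is yours, it ends up on the bottom piece.

Cut at 75 kDa, stain the top for vinculin and the whole bottom piece for your protein, and save the lysate that a second gel would consume.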